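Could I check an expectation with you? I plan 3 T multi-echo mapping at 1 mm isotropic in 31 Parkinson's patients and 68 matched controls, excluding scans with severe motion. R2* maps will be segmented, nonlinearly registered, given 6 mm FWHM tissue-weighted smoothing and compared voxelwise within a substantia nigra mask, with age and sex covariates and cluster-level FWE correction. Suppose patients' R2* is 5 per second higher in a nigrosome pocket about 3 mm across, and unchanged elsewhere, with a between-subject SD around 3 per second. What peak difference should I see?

The pocket is small next to your kernel, so I'd start with volumes. A 3 mm sphere holds about 14 mm³. A 6 mm FWHM Gaussian has a sigma of 2.55 mm and an effective volume of about 260 mm³. The pocket therefore supplies roughly 5% of the smoothed value at its centre, turning 5 per second into about 0.25.

Could tissue weighting rescue that? It limits mixing between tissue classes, but still averages the pocket with unchanged tissue of its own class. If that class fills only half the kernel, you recover about 0.5. Masking afterwards restores nothing, and misregistration lowers the peak further.

With your groups, an SD of 3 gives a standard error of 0.65 per second. Smoothing will reduce the voxel noise in that, but regional differences in iron between people will remain. I'd use unsmoothed values from an independently defined nigrosome region instead.

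As planned, expect a true peak difference of roughly 0.25 to 0.5 per second, which is unlikely to survive correction.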